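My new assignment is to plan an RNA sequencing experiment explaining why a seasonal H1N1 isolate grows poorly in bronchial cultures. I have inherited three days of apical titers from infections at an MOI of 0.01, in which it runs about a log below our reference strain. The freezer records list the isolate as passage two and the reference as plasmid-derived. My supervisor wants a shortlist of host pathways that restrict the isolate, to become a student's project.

One stock was passaged and the other rescued, and they have been compared at just one dose. The isolate could contain defective interfering particles, which go uncounted in titration, compete with intact virus and can induce interferon. Sequencing might then return a convincing antiviral signature that belongs to this particular tube. An MOI of 0.01 does not rule that out, so I need to establish the growth defect before explaining it.

1. I will infect one culture batch with each virus at 0.001, 0.01 and 0.1, using at least three inserts per condition. I am committing now to 0.001 as the main comparison. If cultures run short, I will drop the middle dose.

2. I will count cells and multiply by MOI. For 400,000 cells, that means 400, 4,000 and 40,000 infectious units.

3. I will confirm that every lowest-dose insert becomes infected. Otherwise, I will raise that dose about threefold for both viruses.

4. I will test log titers for a strain-by-dose interaction, allowing for repeated washes of each insert. I will also superimpose each strain's curves. Extra inoculum should make the peak earlier, so a lower peak would worry me.

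5. If the isolate matches at 0.001 but flattens at higher doses, I will treat the defect as a probable stock artifact. If it lags at all doses before the plateau, a strain difference is credible. A lag only at 0.001 could be a true difference in spread that larger inocula conceal.

6. If interference looks likely, I will compare genome-to-infectivity ratios, then repeat the two extreme doses with an independently prepared isolate stock. Recovery would implicate the original preparation.

Support for these doses is narrow, with the particles' role inferred, so my own series must show whether 0.001 is low enough. I will book the sequencing only if a strain difference survives.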